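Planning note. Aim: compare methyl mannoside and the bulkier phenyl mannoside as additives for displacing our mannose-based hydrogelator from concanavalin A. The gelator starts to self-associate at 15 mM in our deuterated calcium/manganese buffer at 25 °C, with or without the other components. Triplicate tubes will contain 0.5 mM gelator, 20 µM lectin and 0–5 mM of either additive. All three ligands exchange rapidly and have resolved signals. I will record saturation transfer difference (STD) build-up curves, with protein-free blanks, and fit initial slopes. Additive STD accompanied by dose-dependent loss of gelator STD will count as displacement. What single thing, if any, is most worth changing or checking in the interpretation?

The interpretation holds if competition is the only plausible reason for gelator STD to fall as additive STD appears. The first alternative is a change in self-assembly, since aggregates can pick up saturation and pass it to free molecules. However, 0.5 mM is thirtyfold below the onset of association, and that onset is unchanged by the other components. There should be no aggregates for an additive to disperse.

Direct irradiation of a ligand could also mimic binding, particularly for phenyl mannoside if saturation is applied near the aromatic region. The protein-free blanks would reveal this. Differences in longitudinal relaxation could distort comparisons at a single long saturation time, but initial slopes largely remove that bias. Resolved signals exclude spectral overlap, and rapid exchange excludes a tight binder appearing weak because it leaves the site too slowly.

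Next comes the concentration range. The gelator is in 25-fold excess over lectin, so its free concentration changes little on displacement. Simple mannosides bind concanavalin A with dissociation constants of roughly a tenth of a millimolar, and the titration reaches a tenfold excess over gelator. Appreciable competition is therefore expected unless the gelator binds far more strongly, which would itself be informative.

Finally, the phenyl group might make additional hydrophobic contacts and give a strong STD signal without displacing anything. Additive STD alone would then mislead, but the criterion also requires dose-dependent loss of gelator STD. That loss is measured on the same reporter in both titrations, so the additives can be compared despite their different sizes and contacts. Because all three ligands present mannose to a lectin with one sugar site per subunit, and the required metals are supplied, direct competition is much more plausible than an indirect effect.

None of these alternatives poses a material risk to the interpretation, and the experiment can proceed as planned.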